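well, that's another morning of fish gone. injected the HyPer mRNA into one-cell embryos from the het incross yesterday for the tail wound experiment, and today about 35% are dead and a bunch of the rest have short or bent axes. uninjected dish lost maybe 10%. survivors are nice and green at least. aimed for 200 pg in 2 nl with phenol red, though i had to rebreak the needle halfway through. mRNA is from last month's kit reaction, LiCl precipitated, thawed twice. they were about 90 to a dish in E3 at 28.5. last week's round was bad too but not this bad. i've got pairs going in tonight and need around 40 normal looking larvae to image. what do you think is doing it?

My bet is overdosing, made worse by the rebroken needle. A drop just 25% wider doubles the dose. In order of likelihood:

1. You're injecting too much. Drop to 100 pg in 1 nl, a 124 µm drop in oil, and recalibrate after every break. Pull spare needles tonight.

2. The RNA may carry lithium, which dorsalizes embryos and could explain both bad rounds. Column purify it today, or reprecipitate and wash twice with 70% ethanol. Requantify, check it on a gel and freeze single-use aliquots.

3. Crowding or weak clutches may add losses. Keep 50 per dish and clear infertile eggs by afternoon. The incross alone only explains the axes if about a quarter of uninjected siblings show them too.

Tomorrow, split each clutch into uninjected, buffer with phenol red, 50 pg and 100 pg groups. Damage with buffer points to the needle or volume. Damage only at 100 pg points to dose, while damage at both RNA doses means make fresh RNA.

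Inject about 100 per dose and wound the lowest dose group that images well. If you need 40 homozygotes, aim for 350 to 400 injected overall. Any straight, green larvae from today are worth keeping to set up the imaging.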